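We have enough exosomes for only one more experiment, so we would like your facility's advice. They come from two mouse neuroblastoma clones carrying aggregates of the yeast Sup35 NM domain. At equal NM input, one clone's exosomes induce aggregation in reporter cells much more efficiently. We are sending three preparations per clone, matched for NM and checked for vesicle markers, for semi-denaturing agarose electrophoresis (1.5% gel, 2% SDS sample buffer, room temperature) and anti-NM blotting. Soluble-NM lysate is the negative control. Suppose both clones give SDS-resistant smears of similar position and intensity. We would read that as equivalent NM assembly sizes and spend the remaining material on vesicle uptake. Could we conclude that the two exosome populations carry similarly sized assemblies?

I need to work out what matching smears would actually measure. Unequal loading or a single odd preparation could mislead, but matched NM and three preparations per clone cover those. The soluble lysate shows where monomer runs, and room-temperature SDS should leave the amyloid cores intact. A 1.5% gel is coarse, though it should reveal a substantial shift in polymer length. So I would accept similar smears as evidence of broadly similar SDS-resistant polymers.

Are those polymers the assemblies that the exosomes carry? Sup35 aggregates can consist of many polymers bundled together and associated with other proteins. The 2% SDS breaks most of those contacts while sparing the cores, so the sample is partly disassembled before it enters the gel. One clone could package separate short polymers and the other large clumps of equally short polymers, and both would give the same smear. Matching total NM and checking vesicle markers cannot distinguish these cases.

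Would that hidden difference matter for induction? At equal NM mass, many small particles supply more independent seeds, and probably more accessible fibril ends, than a few clumps. That could produce the very difference in efficiency they see. I don't know that it does, and uptake remains plausible, but they would be spending their last material having dismissed size with an assay that removes this level of organisation.

The comparison therefore needs to preserve those contacts. Intact exosomes would sediment according to vesicle properties, so the membranes must first be opened with a mild non-ionic detergent. Sedimentation also reflects shape and bound partners, but it would expose a large difference in clustering.

I would read similar smears only as similar SDS-resistant polymer sizes, leaving native assembly size unresolved. Before committing anything to uptake, I would use the one remaining experiment for sucrose-gradient velocity sedimentation of gently lysed exosomes from both clones, dot-blotting the fractions and pellet for NM, with the soluble-NM lysate run alongside.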